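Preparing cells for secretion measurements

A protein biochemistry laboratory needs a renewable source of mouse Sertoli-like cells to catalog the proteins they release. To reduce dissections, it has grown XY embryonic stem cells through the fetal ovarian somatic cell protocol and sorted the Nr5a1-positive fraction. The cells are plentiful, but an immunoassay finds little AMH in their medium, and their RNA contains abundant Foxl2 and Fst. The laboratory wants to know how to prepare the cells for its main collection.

Add the WNT inhibitor IWR1 at 20 μM on day 4, while maintaining BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Without this addition the cells adopt an ovarian identity despite their Y chromosome, and concentrating their medium merely concentrates the products of the wrong cell type.

Begin with 42 hours of epiblast-like cell induction. Then move to supplemented Glasgow's medium with KnockOut Serum Replacement, for which 10% is reportedly better than 15%. Form aggregates on day 0 in 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. This early WNT activation is needed to induce Nr5a1. On day 2, supply 3 μM retinoic acid, 30 ng/mL Sonic hedgehog and 1 μM PD0325901, with BMP4 and EGF unchanged. Replace this with the IWR1 medium on day 4. Around day 8, isolate the Nr5a1-high, Sox9-high, PDGFRα-negative fraction, which leaves out interstitial cells that would contribute their own proteins.

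Three plausible alterations should be avoided. Extra FGF9, even at 100 ng/mL, cannot stand in for WNT inhibition. Removing BMP4 seems sensible from its ovarian role in the embryo, but is untested, whereas cells made with it are functional. Finally, using IWR1 at a conventional 2 μM falls far below the proven condition, and the lowest effective dose has not been determined.

Confirm identity before collecting medium. Relative to Nr5a1-positive cells made without inhibitor, treated cells should express more Amh, Dhh and Hsd17b3 and less Foxl2, Fst and Rspo1. Use AMH and PAX8 staining to distinguish them from supporting-like cells, which share Sox9 expression.

Functional evidence is limited to work within host testis tissue, and application to human cells is not established. Recheck the markers at the end of the collection period, and verify important secreted proteins against primary mouse Sertoli cells.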